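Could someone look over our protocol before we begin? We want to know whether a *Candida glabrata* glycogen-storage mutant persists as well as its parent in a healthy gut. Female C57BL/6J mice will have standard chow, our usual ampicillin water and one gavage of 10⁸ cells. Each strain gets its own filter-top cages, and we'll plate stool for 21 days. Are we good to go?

Best answer: People will ask about mice swapping strains by eating droppings, but your separate cages cover that.

I'd look instead at the routine step that makes the environment easier to live in. When a test relaxes competition, weak and strong contenders can perform alike. Even ampicillin alone disturbs the yeast's bacterial competitors, so a mutant that would fail in a healthy gut might look fully fit in yours.

You may not need the drug. That dose can colonize chow-fed C57BL/6J mice on plain water for three weeks, at around 10³ CFU/g in the cecum. Be ready for it to fail, though: the evidence is from a single site, and elsewhere mice can clear the yeast within 2–6 days, for unknown reasons.

Try the parent first in several cages, with no antibiotics from arrival and saline controls kept apart. Include undiluted homogenate when plating stool and the day-21 cecum, since success may mean a handful of colonies. If most mice plateau and stay positive, and controls stay negative, run your comparison that way and report the fraction positive too. Otherwise, check viability and your detection limit before falling back on 1 mg/mL ampicillin and a narrower claim.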